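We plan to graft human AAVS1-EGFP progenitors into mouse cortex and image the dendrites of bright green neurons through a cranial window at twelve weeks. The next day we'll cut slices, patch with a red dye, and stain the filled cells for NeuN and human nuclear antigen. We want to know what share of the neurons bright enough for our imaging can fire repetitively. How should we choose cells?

Most people would worry about green glia and progenitors, but your NeuN stain will let you exclude those.

A subtler issue is that a label may cover only part of a population, so that whatever the rest can do goes uncredited. In flies, a genetic driver named for the peptide sNPF rarely marks the clock neurons containing it, possibly because it copies only part of the gene's regulation. In grafts, EGFP can be silenced as progenitors become neurons, even at AAVS1, so green cells may understate overall maturity and connectivity.

That error requires a claim about cells you cannot see. Your question concerns only bright neurons, and however many others go dark, they belong in neither your numerator nor your denominator.

Choose by native green fluorescence, matching the brightness and depth of the cells you image. Apply your current steps, and report the share of confirmed bright neurons that fire repetitively.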